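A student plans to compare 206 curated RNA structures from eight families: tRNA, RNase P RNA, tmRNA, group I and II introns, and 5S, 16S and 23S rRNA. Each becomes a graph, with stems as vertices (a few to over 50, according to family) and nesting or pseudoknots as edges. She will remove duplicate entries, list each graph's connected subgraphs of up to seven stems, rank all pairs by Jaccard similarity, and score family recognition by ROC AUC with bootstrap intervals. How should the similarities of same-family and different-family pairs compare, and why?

Let's draw each RNA as a set of small stem arrangements. Jaccard similarity is the number two RNAs share divided by the number found in either. Families conserve their junctions, nesting and pseudoknots even as sequences drift, and gaining or losing a peripheral stem leaves many subgraphs intact.

Could we just be measuring size? If one set holds ten patterns and another a hundred, their similarity cannot exceed 0.1, so size helps separate tRNA from 23S rRNA. But for size to explain everything, similarly sized RNAs from different families would have to share patterns as often as relatives do. That is plausible for tiny graphs such as tRNA and 5S rRNA, which have few possible shapes. It is unlikely for tmRNA, RNase P and group I introns, whose distinct pseudoknots and junctions give different seven-stem patterns. We could quantify topology's contribution by comparing against stem count alone.

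So we expect same-family pairs to score clearly higher, with an AUC well above 0.5, because relatives share a conserved architecture, of which size is one part. We should see some overlap among the smallest RNAs, among large rRNAs sharing common motifs, and where structural subtypes lower similarity within a family.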